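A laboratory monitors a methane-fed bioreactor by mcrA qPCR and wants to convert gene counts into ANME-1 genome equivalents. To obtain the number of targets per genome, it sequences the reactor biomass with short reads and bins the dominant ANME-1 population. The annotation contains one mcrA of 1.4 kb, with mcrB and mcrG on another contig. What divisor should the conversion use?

Genome equivalents equal measured copies divided by amplifiable loci per genome. To find that divisor, follow the DNA through the pipeline.

Suppose the chromosome carries a 1.7 kb mcrA beside mcrBG and a highly similar 1.4 kb copy between XerC/XerD-type integrases, as a few ANME-1 assemblies suggest. Reads from the shared region fit both places, so the assembler may stop inside the operon copy. The gene caller may then ignore the stump. Two loci have become one annotation, and counting annotations could double the abundance estimate.

Each stage implies a test.

1. The stump persists only as DNA. Therefore, search from mcrG to the contig end against full-length McrA in six frames, or by nucleotide alignment if it is tiny.
2. An independent copy has its own surroundings. Therefore, look for integrases on both sides of the short gene.
3. Splitting gives complementary pieces, whereas duplication repeats positions. Therefore, align both sequences to a complete reference and look for shared positions beyond assembler overlap.

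If the tests indicate two loci, confirm them with long reads or PCR. Divide by two only if the assay amplifies both.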